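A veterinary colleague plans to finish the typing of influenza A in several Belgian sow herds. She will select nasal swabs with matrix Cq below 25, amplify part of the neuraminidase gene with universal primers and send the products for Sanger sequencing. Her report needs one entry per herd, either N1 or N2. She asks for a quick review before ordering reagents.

Most people would reach for universal primers first, and here they would be right. The trouble with European pig swabs arises when sequencing haemagglutinin (HA). At least one universal HA set leaves most of them without reliable sequence, even strong positives, so that job calls for the lineage-specific pan-HA-SIV primer pool and its own cycling.

Her question, however, concerns only neuraminidase. No HA primer enters her reaction, and even swabs that fail for HA usually yield a neuraminidase product. She should order her reagents and proceed as planned, with her usual controls.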